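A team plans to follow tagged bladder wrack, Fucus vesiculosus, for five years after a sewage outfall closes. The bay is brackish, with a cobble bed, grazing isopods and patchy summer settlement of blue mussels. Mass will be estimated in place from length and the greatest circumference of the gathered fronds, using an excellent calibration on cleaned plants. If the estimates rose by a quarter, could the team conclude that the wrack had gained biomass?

The conclusion assigns all of a change to one cause, although the measurement responds to others. Wherever a second contributor goes unrecognised, the first is exaggerated. On a binding sensor, for instance, certain densely packed enzymes seem to release their ligand too readily, probably because they also cut it and the loss of pieces is scored as ordinary release.

Here the second contributor could be mussels among the fronds. If mass scales with girth squared, 12% more girth would produce the entire rise, and cleaner water would get the credit. In the related seaweed Ascophyllum, mussels do inflate maximum circumference, and separating the shoots they have bound breaks the plants. For bladder wrack this is a suspicion, but it leaves the gain unproven.

The team should check by taping fouled plants from outside the plots before and after cleaning, noting any breakage. It should also try the Ascophyllum solution, which accepts a weaker fit in return for repeatability: measure length and circumference 2–3 cm above the holdfast, and leave the canopy undisturbed. Bladder wrack has a different base, often a single stalk, so this needs its own calibration against cleaned weights, compared with length alone. If fouling alters canopy girth, the better of those two predictors should be used from the first census.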